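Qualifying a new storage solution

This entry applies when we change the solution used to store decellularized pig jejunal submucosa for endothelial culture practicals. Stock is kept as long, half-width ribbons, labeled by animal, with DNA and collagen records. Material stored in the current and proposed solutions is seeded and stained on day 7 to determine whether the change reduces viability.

Half-width ribbons may come from different regions, one smooth and one wrinkled, however well their records match.

1. Classify the tissue by appearance, because smooth areas can support endothelial viability tens of percentage points higher.
2. Randomize pieces of each animal's regions between both solutions. Assigning whole ribbons could make a harmful solution look better.
3. Calculate new minus current within each region and animal, then average across animals, so that region cannot decide the result.
4. Compare regions in the current solution, because evidence is limited and stored tissue needs its own check.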